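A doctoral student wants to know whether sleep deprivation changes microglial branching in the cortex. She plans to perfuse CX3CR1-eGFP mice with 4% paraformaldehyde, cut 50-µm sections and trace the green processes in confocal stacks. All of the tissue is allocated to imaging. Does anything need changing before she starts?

Her preparation suits the question. Fixation becomes a concern when fluorescent cells are to be captured for RNA analysis, as it commonly reduces RNA yield and quality. That would justify piloting unfixed, sucrose-treated tissue. These brains, however, are going entirely to microscopy, so no RNA will be extracted. Her measurements depend on fine processes keeping their shape, and paraformaldehyde preserves that structure while holding soluble eGFP in place. She should keep fixation times and imaging settings the same across groups and go ahead with the perfusions as planned.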